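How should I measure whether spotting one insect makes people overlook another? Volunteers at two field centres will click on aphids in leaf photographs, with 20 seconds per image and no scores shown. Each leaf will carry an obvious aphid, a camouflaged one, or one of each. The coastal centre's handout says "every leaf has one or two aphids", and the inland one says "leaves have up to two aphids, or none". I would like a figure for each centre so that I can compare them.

**Best answer:** Give both centres the same handout before anyone starts. Your figure will be a shortfall from performance on lone aphids, so anything that improves that performance can enlarge it.

In timed searches for Ts among Ls, without feedback or empty displays, students promised a target keep looking longer when they have found nothing. They find more lone targets than students told that zero is possible, yet complete pairs about as often. Their apparent second-target deficit can be around three times as large. Wording is the likely cause, though unproven, and for your photographs and time limit this is a risk to check.

1. Choose the sentence that matches the expectation you want to study. Promise an aphid if people doing the real job know that one is there.
2. Calculate three rates per volunteer: hits on lone obvious aphids (E), hits on lone camouflaged aphids (H), and pairs with both found (B).
3. Calculate E × H − B. This estimates subsequent search misses, with E × H as the baseline.
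4. To learn whether wording matters in your task, randomly assign the two handouts within each centre in a pilot, using identical photographs. Giving each centre its own would mix up wording with location and recruitment.
5. In that pilot, record false clicks and search time on missed lone aphids, counting timeouts as 20 seconds. Longer searches and a higher baseline with similar B mean that your estimate depends on wording, without telling you which estimate is truer. Extra hits and false clicks without longer searches point to readier clicking on doubtful specks.
6. Publish the exact instruction and all three rates.

Run the main comparison with one handout, and if the scores differ, find out which component moved before calling either centre worse at finding second aphids.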